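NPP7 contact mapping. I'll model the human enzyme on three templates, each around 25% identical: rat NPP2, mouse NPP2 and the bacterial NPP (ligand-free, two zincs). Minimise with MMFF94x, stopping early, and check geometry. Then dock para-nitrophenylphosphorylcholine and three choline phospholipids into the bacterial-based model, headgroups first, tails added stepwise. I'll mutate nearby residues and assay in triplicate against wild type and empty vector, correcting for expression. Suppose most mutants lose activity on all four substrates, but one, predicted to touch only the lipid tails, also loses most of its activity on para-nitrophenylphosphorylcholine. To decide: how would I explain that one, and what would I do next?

The likeliest explanation is that this residue does more than touch the tails. Either it supports the fold or the shape of the active site, or the model has misplaced it and it lies nearer the headgroup or zincs. Next I'll check the mutant's folding, measure its kinetics and revisit the local alignment.

Para-nitrophenylphosphorylcholine has no lipid tails, so losing a pure tail contact should hurt the three lipids and largely spare this substrate. Correcting for expression accounts for how much protein is present, but not for how much is properly folded. The nitrophenyl ring could also reach the residue if it sits at the start of the tail-binding surface.

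Could the ligand-free template have given me the wrong pocket? That would need a substantial rearrangement on binding. The NPP catalytic core is a largely preformed site organised around two zincs, both present in the template, so I'd expect mostly small side-chain adjustments there. At 25% identity, uncertainty in loops and alignment is much larger, and one slipped position can turn an exposed side chain into a buried one. The empty template is no reason to redo the docking.

The work, in order, is as follows.

1. Compare the residue's position and burial in all three models. Disagreement would point to a modelling error, while consistent packing against a zinc-binding or choline-binding segment would suggest a supporting role.
2. Compare mutant and wild type by thermal stability or limited proteolysis, and check glycan maturation.
3. Measure Km and kcat on the small substrate and one lipid, if enough activity remains. A higher Km in a well-folded protein would suggest impaired binding, while a lower kcat would suggest disturbed catalytic geometry or less active enzyme.
4. Make a conservative substitution. Recovery on the small substrate alone would support an additional role in binding tails.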